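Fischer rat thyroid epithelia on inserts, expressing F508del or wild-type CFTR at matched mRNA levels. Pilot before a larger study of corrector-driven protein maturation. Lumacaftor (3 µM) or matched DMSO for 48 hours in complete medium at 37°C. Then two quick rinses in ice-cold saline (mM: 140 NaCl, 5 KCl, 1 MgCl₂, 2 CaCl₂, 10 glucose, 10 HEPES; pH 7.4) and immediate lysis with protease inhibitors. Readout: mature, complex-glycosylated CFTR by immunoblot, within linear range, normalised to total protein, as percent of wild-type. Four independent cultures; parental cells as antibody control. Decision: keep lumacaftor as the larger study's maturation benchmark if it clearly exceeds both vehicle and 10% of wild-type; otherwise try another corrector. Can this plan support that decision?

Let's see whether anything besides maturation could make one lane look different from another. DMSO is matched, and both arms spend 48 hours at 37°C, so neither solvent nor incubation temperature favours the drug. Serum in the medium could bind some lumacaftor, but you want to know whether it makes a useful benchmark under these culture conditions, so that belongs in the test.

The cold rinse makes me pause, because low temperature can rescue F508del. But that takes hours at around 27°C, with trafficking still running. Ice-cold saline essentially stops transport through the Golgi, so it can't create mature protein. Could you lose some instead, since the rinse removes the drug and rescued F508del is less stable than wild-type? That turnover also takes hours in warm cells, and yours are chilled and lysed at once with protease inhibitors. The saline is roughly isotonic, buffered and contains calcium, so I see no reason for it to strip the epithelium. Any brief change in channel activity would leave the glycans already attached untouched.

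Then does the blot treat mutant and wild-type fairly? Their folding differences should largely disappear in SDS, and one missing residue is very unlikely to alter detection unless the antibody targets that very site. The complex-glycosylated band runs separately from the core-glycosylated one, parental cells expose cross-reacting bands, and working within the linear range prevents a saturated wild-type signal from inflating your percentage. Matched mRNA deals with the obvious expression difference between the lines, while total protein avoids relying on a housekeeping band that might respond to treatment.

I suppose more mature protein could reflect slower removal as well as better processing, and it wouldn't prove there are working channels at the surface. But a benchmark for this readout only has to raise mature CFTR reproducibly, and you're measuring that directly. Four independent cultures should reveal an effect large enough to serve that purpose, and a result hovering around 10% would simply fail your requirement to exceed it clearly.

So yes, the plan can support the decision. I'd run it as written.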